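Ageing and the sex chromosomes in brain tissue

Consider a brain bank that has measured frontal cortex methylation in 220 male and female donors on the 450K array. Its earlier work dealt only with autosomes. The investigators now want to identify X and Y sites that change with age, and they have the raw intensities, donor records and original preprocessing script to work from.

Begin by auditing the script's exclusion lists. Merge each with the manifest and count distinct probe identifiers per chromosome. A polymorphic-probe list can remove a substantial share of the array without touching X, so its overall rate is no guide. The Chen 2013 polymorphic list omits both sex chromosomes. Its cross-reactive partner includes them, which hides the gap when the two are combined.

Where X entries are absent, substitute a recent annotation with verified coverage, ideally of the final five probe bases and the extension site. A minor allele frequency cutoff of 1% should cost about 150–180 of the roughly 11,000 X probes. This is a planning figure, since the true number affected is unsettled. Inspect raw intensities if donors' ancestries are poorly represented in the reference.

Remove cross-reactive probes as a separate step, and judge Y detection and variability only in Y carriers, because other donors yield background. Record each step's losses by chromosome, together with the reference version and cutoff.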